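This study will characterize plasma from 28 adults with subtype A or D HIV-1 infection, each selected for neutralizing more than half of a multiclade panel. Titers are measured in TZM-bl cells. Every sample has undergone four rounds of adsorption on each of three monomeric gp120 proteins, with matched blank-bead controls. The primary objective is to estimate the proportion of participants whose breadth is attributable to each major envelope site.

Adsorption results will not determine which samples receive N332 testing. Such triage could miss roughly half of N332-dependent plasmas and inflate the apex, interface and gp41 categories.

All samples will be assayed against single and double supersite glycan knockouts in six sensitive backgrounds covering at least two subtypes. Double knockouts are included because adjacent glycans can substitute for one another. Fold loss will be calculated as wild-type ID50 divided by mutant ID50. Losses above twofold in four or more backgrounds will be scored as N332 dependence, even where gp120 removed little activity.

Mutants at positions 160, 166, 169 and 171 will be run concurrently, followed by interface mutants for unresolved samples. Membrane-proximal and CD4-binding-site assignments will require confirmation by competition. Dominance will be judged from median fold loss and the proportion of viruses affected, with mixed and undefined categories allowed. Assignments will remain provisional pending antibody isolation.

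Because reports of depletion-resistant N332 activity are inconsistent, we will cross-tabulate adsorption and knockout outcomes to establish its frequency among our participants.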